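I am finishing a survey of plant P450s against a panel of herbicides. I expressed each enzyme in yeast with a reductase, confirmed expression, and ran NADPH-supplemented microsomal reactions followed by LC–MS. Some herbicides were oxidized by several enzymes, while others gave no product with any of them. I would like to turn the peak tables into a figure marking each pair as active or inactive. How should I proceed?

A herbicide comes up blank throughout a panel either because no enzyme oxidizes it or because the assay cannot reveal that reaction. Confirmed expression and activity on other compounds cannot separate these possibilities. Pinoxaden and clodinafop, for instance, can look untouched by microsomes from strains that oxidize them as intact cultures. The reason is still uncertain.

First, sort your herbicides by whether any enzyme gave confirmed, NADPH-dependent product above background under your conditions. Where one did, you have a positive control on that substrate and can mark the other enzymes as having no detectable activity.

Leave the remaining pairs unscored for now. Add a known oxidizer of each herbicide where you can obtain one. For every substrate still unvalidated, feed induced cultures for 24 hours, treat empty-vector yeast identically, and compare supernatants by LC–MS. This format needs a same-substrate positive control too, so flag negatives that lack one.

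If nicosulfuron is among the blanks, repeat it in microsomes with NADPH and maize CYP81A9, because whole cells can conceal its turnover. Finally, label each result with the format used.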